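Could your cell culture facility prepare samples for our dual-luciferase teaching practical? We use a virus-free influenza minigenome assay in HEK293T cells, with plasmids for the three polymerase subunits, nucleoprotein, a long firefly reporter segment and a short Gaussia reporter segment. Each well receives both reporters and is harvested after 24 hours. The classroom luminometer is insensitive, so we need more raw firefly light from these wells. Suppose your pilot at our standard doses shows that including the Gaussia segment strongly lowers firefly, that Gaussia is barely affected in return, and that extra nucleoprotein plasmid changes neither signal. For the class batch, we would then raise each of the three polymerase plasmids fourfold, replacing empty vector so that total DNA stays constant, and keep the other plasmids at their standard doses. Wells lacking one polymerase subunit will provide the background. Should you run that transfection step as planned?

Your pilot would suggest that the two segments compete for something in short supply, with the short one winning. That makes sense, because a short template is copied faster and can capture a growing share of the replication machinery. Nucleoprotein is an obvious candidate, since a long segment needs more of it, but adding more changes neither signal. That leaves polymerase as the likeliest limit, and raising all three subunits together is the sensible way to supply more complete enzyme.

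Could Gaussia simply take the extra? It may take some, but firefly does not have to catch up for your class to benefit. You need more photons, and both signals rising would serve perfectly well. Whether they rise depends on the rest of the system keeping up, and your pilot would show that nucleoprotein is sufficient only at the standard polymerase dose. Every new RNA copy must be coated with it. With more polymerase starting copies, it could run short, and the long firefly segment needs the most.

That argument alone would not tell me whether the light levels off or falls. Limited experimental evidence from these minigenomes indicates that extra polymerase by itself can lower both raw signals, especially firefly, whereas raising nucleoprotein with it can restore firefly. A nucleoprotein shortage is a plausible but unproven explanation, and the response may vary with the starting doses.

So we should not run the step as planned. We would raise the nucleoprotein plasmid fourfold along with the three polymerase plasmids, leave both reporters at their standard doses, and replace empty vector to keep total DNA constant. Before making the class batch, we would compare a few such wells with standard wells and your missing-subunit background on the classroom luminometer. We would judge them by raw firefly counts, because a normalised reporter ratio can improve even as the wells get dimmer.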